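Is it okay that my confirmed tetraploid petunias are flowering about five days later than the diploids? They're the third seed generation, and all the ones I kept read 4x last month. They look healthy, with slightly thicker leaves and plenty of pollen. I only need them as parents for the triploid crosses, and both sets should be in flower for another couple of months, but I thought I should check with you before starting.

Yes, that's fine, and you can start crossing. Slightly later flowering and thicker leaves are normal in tetraploid petunias. Yours have confirmed ploidy, have already reproduced by seed, and will overlap with the diploids for long enough that five days won't matter.

Here is how I'd do the crosses.

1. Use the tetraploids as seed parents for most of them, but make some in the other direction too, since success between ploidies often depends on which is the mother.

2. Remove the anthers a day or two before the buds open, while no pollen has been shed, and bag the flowers or keep insects out. Tetraploid petunias can often self even when their diploid ancestors couldn't.

3. Apply fresh pollen once the stigma is shiny and sticky, usually about two days later. Tag each flower with its parents and the date, and clean your forceps with 70% ethanol between pollen donors.

4. Start with 20 to 30 flowers in each direction, spread over several plants, and repeat weekly. These crosses often give few viable seeds because the endosperm develops poorly. A few crosses within each ploidy will show you what normal seed set looks like.

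5. Collect the capsules as they brown, usually after about four weeks and before they split. Sow the small seeds as well as the plump ones, since the triploids may be among them. Surface sow in the light at 22 to 24 °C and give stragglers an extra couple of weeks.

6. Check young seedling leaves by flow cytometry alongside a known diploid. The triploid peak should sit at 1.5 times the diploid position, which distinguishes it from accidental selfs.

Try to get most of the pollinations done in the first two or three weeks, so you can see which direction sets better while there is still time to repeat it. Removing unwanted capsules will help keep both sets flowering.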